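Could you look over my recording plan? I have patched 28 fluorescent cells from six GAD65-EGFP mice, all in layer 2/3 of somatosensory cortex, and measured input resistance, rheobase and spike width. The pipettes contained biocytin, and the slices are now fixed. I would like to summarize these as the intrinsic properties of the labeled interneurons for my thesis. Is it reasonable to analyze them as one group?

Yes, go ahead. Green fluorescence in this line becomes a poor guide to identity in the basolateral amygdala, where roughly a third of labeled cells seem to be principal neurons and each needs independent identification. Your recordings come from somatosensory cortex, where the line is selective for interneurons, so that concern does not apply.

Use your normal recording quality criteria, plot each property's distribution, and account for cells coming from the same mouse. Describe the sample as EGFP-labeled cortical interneurons, noting that the line mainly marks those derived from the caudal ganglionic eminence.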